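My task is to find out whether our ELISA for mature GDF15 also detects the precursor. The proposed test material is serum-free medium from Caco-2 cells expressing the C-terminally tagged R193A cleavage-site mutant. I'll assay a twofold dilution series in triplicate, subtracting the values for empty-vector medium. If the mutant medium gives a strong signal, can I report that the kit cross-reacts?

Endogenous GDF15 is the obvious objection, but the empty-vector subtraction accounts for that background.

I'm less comfortable that the sample counts as lacking something purely because of its genotype. A lesion can lower a product without abolishing it, and a sensitive readout responds to what is left. I remember that a classic "null" of the fly engulfment receptor Draper still makes some protein. That probably explains why its neurons are pruned almost normally, whereas a true null disrupts pruning.

Here the leftover would be mature GDF15, exactly what the kit is built to detect. Even a small share of an overexpressed protein could give a large reading. I would overestimate cross-reactivity, and might reject a perfectly selective assay.

So a strong signal wouldn't justify that report. R193A resists processing in some lines, but Caco-2 releases mature-sized protein from it. The evidence is limited to blots, and cutting at a second motif, residues 209–212, is only a proposal. I'll scan the complete precursor for such motifs and make a parallel batch in SW480, where the mutation works. Before any ELISA, I'll blot reduced vector, wild-type and mutant media from both lines for the tag, comparing the bands at 12–15 and 35–40 kDa. Lysates won't do, since even wild type is nearly all precursor there. I'll claim cross-reactivity only from a batch whose mature content is too low to explain its reading.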